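When you measure relative glycoform abundances by glycopeptide LC-MS with heated electrospray, in-source fragmentation can persist while cone voltage appears to make no difference. For a Lys-C IgG1 Fc glycopeptide on a Waters Xevo TQ-S, fragmentation falls with lower desolvation temperature, desolvation gas flow and, less strongly, capillary voltage. It does not change significantly as cone voltage and source offset are tuned for sensitivity, although they might contribute over wider ranges. Reading a flat cone-voltage ramp as proof of intact ions can therefore miss fragmentation that understates larger glycoforms, especially sialylated ones, and inflates smaller ones.

Measure fragmentation directly. At a sialylated parent's retention time, take its peak area P and the area D of the form lacking one sialic acid, and calculate F = D/(D + P). Resolve the native smaller form chromatographically or use a pure standard, so that it is not counted as a fragment. F follows only one loss, so also look for other smaller glycoforms at that retention time.

Optimize desolvation temperature, gas flow and capillary voltage together, following both F and parent signal. For this glycopeptide as the 4+ ion on the Xevo TQ-S, at 0.15 mL/min in 0.02% TFA, use 350–450 °C, 400 L/h and 3 kV. Expect negligible fragmentation without loss of sensitivity when monitoring the m/z 138 oxonium ion.

Don't assume that this carries over to other instruments, including other StepWave models, to shorter tryptic glycopeptides or to other LC conditions. Check first by injecting one digest in triplicate under three conditions: your current settings, lower cone voltage and offset only, and lower temperature, gas flow and capillary voltage only. If F stays high throughout, suspect a coeluting native glycoform or too small a change in settings.

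The usual remedy of lowering cone voltage and offset is still right if that is what reduces F. Where F does not respond to those two voltages, set them for sensitivity. If F and other losses are already negligible with heat and gas chosen to suit the LC flow, keep those settings.

Let the fragmentation readout decide. If gentler heat, gas and capillary voltage reduce F, optimize those three together, and if both groups of settings help, tune both.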